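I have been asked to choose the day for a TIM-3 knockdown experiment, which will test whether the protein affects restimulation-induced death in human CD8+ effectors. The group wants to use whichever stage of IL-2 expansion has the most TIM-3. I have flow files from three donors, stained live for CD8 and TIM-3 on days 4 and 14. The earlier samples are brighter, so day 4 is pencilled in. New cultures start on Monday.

These files only tell me what was on the outside. Late effectors can keep much of their TIM-3 internally, so the dimmer cells could contain more. Knockdown can deplete that internal pool, which may be active. Before choosing, I need surface and total measurements together.

1. At both harvests, I will save whole-cell lysate, stain each donor's remaining cells for CD8 and with a fixable viability dye, and divide them between two tubes.
2. Both tubes get saturating anti-TIM-3 for 30 minutes on ice, then a wash.
3. I will fix both in 2% paraformaldehyde for about 15 minutes, wash and permeabilize, starting with five minutes in 0.1% Triton. Clone F38-2E2 is a reasonable candidate, but I must check that the epitope and fluorophores survive.
4. After a serum block, the total tube gets the same conjugate for another 30 minutes, while the surface tube gets buffer. I will wash twice and acquire.
5. Each tube needs an identically processed fluorescence-minus-one control. Those controls miss the extra antibody sticking caused by permeabilization, so I will titrate the second stain against unstimulated Jurkat cells.
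6. Subtracting matched backgrounds from the medians gives surface signal S and total signal T. I will calculate S(day 14)/S(day 4) and T(day 14)/T(day 4) per donor. A falling S/T suggests an inward shift, though it is only a relative index because fixation alters binding.

The evidence for this pattern is limited, and the paired stain needs validating, so I will immunoblot the lysates and rely on them if staining fails. I can add qPCR for support and confocal imaging for location.

The total ratio decides the booking. If it exceeds one and the blot agrees, I will recommend day 14, however dim those cells looked when stained live.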